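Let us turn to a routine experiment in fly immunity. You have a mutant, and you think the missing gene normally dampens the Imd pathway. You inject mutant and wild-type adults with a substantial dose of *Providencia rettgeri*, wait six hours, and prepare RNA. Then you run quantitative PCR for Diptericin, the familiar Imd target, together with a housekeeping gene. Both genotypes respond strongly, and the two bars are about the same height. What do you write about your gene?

If you write that it does not restrain Imd, you may be entirely wrong. Under these conditions, Diptericins can miss the loss of real inhibitors such as Pirk and Pickle. They may already be fully induced, although that is unproven.

Measure *Attacin D*, which here relies on Imd alone and can climb further. Normalize to your housekeeping gene, calculate 2^(−ΔΔCt) against infected wild type, and include unchallenged flies of each genotype.

Why does relying on Imd alone matter? Pickle represses transcription driven solely by Relish, so Toll input can hide its absence. *Defensin* reveals Pickle loss after *Listeria* infection, when it needs only Imd, but misses it after *P. rettgeri*, when it uses both pathways. Whenever you change the stimulus, therefore, look for a transcript whose induction vanishes in *Relish* mutants and survives in *spätzle* mutants. Even *Attacin D* must pass that test.

Experience across laboratories is mixed, so run a *pirk* mutant yourselves. If your transcript cannot distinguish it from wild type, change the transcript or weaken the challenge.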